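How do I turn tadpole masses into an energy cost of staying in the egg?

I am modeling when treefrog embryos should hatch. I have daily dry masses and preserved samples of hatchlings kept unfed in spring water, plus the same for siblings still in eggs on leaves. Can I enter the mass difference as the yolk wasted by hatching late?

Look inside your specimens before setting that parameter. Even in clear water, unfed tadpoles can have loaded guts and feces within two days, when siblings on land are still stuffed with yolk. Your supposed cost could include the hatchlings' meals.

Under a dissecting microscope, score both groups separately for yolk, foreign matter and feces, opening opaque bellies. Estimate yolk consumption and efficiency only from ages preceding ingestion. Emptying older guts won't remove tissue built from food. This concern comes from qualitative evidence in one species, so your scores must show whether it applies.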